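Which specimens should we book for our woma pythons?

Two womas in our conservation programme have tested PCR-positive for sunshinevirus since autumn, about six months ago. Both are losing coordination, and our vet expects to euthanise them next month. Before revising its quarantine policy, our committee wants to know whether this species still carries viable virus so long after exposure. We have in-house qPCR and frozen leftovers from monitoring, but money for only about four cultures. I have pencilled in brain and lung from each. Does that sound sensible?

A positive culture arises only when the specimen contains infectious virus on the day it is collected. A lesion records injury that may have happened much earlier, perhaps partly through the immune response. In long-infected carpet pythons, the brain is the most reliably damaged organ, yet it and the lung are poor sources of culturable virus. Shedding carries on for months at varying levels, so repeated swabbing lets you catch a good day. I would change your booking accordingly.

1. Swab the mouth and cloaca of each woma weekly, combining them in buffered saline and freezing a portion. If euthanasia comes forward, swab several times beforehand.
2. Compare new and stored swabs by qPCR, and assign each animal's first culture to its highest load. This is the main decision. An autumn sample may well win, and there is no established cutoff.
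3. Have that fluid vortexed, clarified and put through a 0.45 µm filter, then cultured on viper heart cells with antibacterial and antifungal agents.
4. At necropsy, pool liver and kidney, then homogenise and clarify them for the second culture.
5. Fix brain and lung for histology, and freeze spare tissue and swab fluid.
6. Ask for roughly weekly passages, inspection for syncytia and confirmation by supernatant qPCR, with material from uninfected animals as controls.
7. If neither culture grows virus, try the next strongest swab. Negative organs do not rule out infection.

If the womas share an enclosure, test their blood by PCR too. Occasional weak swabs with negative blood can reflect a cage-mate's virus, although blood may lag by weeks.

The evidence comes from a few carpet pythons and may not transfer to womas. You can check by culturing the spare tissues if funds allow. A positive swab culture would show your committee that infectious virus was being shed, but would not place it in the brain lesions.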